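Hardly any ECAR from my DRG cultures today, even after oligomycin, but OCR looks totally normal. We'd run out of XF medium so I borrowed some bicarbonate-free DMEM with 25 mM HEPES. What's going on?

It's almost certainly the HEPES. ECAR measures how fast the pH falls, and 25 mM HEPES buffers several times more strongly than XF medium, which typically has 5 mM or none. Your cells can release just as much acid while barely moving the pH, even after oligomycin. The oxygen sensor is unaffected, hence the normal OCR.

Repeat with XF medium, or make some from DMEM powder without bicarbonate or HEPES, ideally also without phenol red. Match your usual substrates, typically 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, and adjust to pH 7.4 at 37°C on the day. Wash twice, equilibrate for 45 to 60 minutes without CO2, and make up the injections in the same medium so that you don't add the buffer back.

For a quick confirmation, add equal small amounts of dilute HCl to equal volumes of the borrowed and replacement media. The borrowed one should shift much less.

Today's OCR is probably usable if the substrates and pH matched your usual conditions, but check the bottle, as many DMEMs contain 25 mM glucose and some lack pyruvate. I would exclude the ECAR, because correcting for buffer capacity won't recover a signal that is lost in the noise.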